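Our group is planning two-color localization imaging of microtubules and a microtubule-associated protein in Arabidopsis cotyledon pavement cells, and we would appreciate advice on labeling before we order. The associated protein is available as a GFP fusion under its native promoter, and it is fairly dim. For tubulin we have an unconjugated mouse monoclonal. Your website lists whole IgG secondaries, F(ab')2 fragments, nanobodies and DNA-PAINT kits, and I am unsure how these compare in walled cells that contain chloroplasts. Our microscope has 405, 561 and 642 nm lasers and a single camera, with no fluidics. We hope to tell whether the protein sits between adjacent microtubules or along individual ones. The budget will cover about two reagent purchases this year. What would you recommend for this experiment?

I would buy an Alexa 647 anti-GFP nanobody and a CF568 anti-mouse F(ab')2, and use dSTORM. This gives your dim protein the best dye, while abundant tubulin tolerates the weaker channel. Both reagents cross digested walls more readily than whole IgG, although your primary still needs good access.

Fix in 4% formaldehyde with about 0.1% glutaraldehyde in microtubule-stabilizing buffer, using vacuum infiltration. Digest the walls with cellulase and pectinase, permeabilize, and quench with fresh borohydride. The cuticle is a major barrier, so cut or freeze-crack the cotyledons. Start with the nanobody at 10 to 50 nM overnight at 4 °C.

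For tubulin, hold the primary near 1 µg/mL and compare the secondary at about 0.04, 0.1, 0.4 and 2 µg/mL. The wall restricts TIRF, so standard concentrations can bury dense microtubules in out-of-focus haze and overlapping blinks. The low end is a starting point for Alexa 647 in whole roots and doesn't suit every setup, so check it with CF568 in cotyledons. Choose the concentration with the best localization precision that still gives continuous filaments.

Chlorophyll fluoresces strongly in the 647 channel. Cold methanol after fixation removes much of it, but check that your labeling survives. Press the epidermis against the coverslip, use inclined illumination and choose areas free of chloroplasts. In glucose oxidase/catalase buffer with 50 to 100 mM MEA at pH 8, record 642 first and then 561, adding 405 sparingly. One camera is sufficient, with multicolor beads for registration and drift correction.

Expect roughly 40 nm resolution in intact tissue, and 20 to 30 nm at best. That should distinguish labeling along separated microtubules from labeling between them, but tight bundles may remain ambiguous because the antibodies add 10 to 20 nm around each microtubule. Average cross-sectional profiles from many pairs, and include plants without GFP as a background control.

If tight bundles are your main interest, choose an anti-mouse nanobody matched to your primary's subclass instead of the F(ab')2. DNA-PAINT is the fallback if bleaching leaves too few localizations. Two spectrally distinct imagers need no fluidics, but acquisition is slower and free imager adds background in tissue. Before ordering, test wall permeabilization with your primary and any borrowed anti-mouse secondary.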